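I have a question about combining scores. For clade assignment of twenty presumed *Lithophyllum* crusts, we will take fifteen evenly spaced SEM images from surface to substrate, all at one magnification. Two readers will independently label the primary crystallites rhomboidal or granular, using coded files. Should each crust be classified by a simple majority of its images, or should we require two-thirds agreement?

Reader bias is what most people would query, and your independent, coded scoring covers it.

Either threshold, however, treats every location as an equally good witness. When a trait is obscured in the largest region of a specimen, that region outvotes the informative one.

Your transects will run mostly through perithallus, whose crystallites can look granular in a plant with rhomboidal plates. Perhaps only the bottom image will catch the hypothallus. A crust could thus be misclassified by fourteen votes to one.

Drop the pooled vote and take the score from the hypothallus, where the rhomboids are generally most regular. Move several images to the basal cells, or to secondary hypothallus over a buried conceptacle, and read the outermost wall between filaments face-on. This hasn't held in every lab, so tabulate your first crusts by tissue to check it. Where several hypothallial cells show clear plates, classify the crust as rhomboidal, however many perithallial images show grains.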